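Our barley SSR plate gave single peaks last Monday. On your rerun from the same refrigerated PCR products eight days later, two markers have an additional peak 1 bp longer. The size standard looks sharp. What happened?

Most likely, Taq kept adding a nontemplated base to the products while they sat in the refrigerator. The enzyme survives PCR and works slowly at 4°C on leftover dNTPs. Either blunt products gained their usual A, or already A-tailed products gained a second base, which is more plausible if you use tailed primers or a long final extension. The rate depends on the sequence at the end of the fragment, which explains why only two markers changed. The sharp size standard argues against an electrophoresis problem.

Keep Monday's calls, provided the controls passed, and don't score the new peaks as heterozygotes. To confirm the cause and prevent a repeat, I would do the following.

1. Check a known inbred control in both runs. The same extra peak there and across different allele sizes points to base addition, whereas contamination would usually appear at fixed sizes.
2. Hold aliquots of a few unpurified products at 60°C for 45 minutes and run them beside untreated aliquots. A shift toward the longer peak confirms addition of either kind. If little changes, add fresh Taq and about 0.2 mM dATP and try 72°C for 20 to 30 minutes.
3. Reamplify the control without a final extension and run it immediately. A peak 1 bp below Monday's suggests that Monday's products were already tailed.
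4. Run plates promptly, and put anything that must wait or might need a rerun at -20°C in the dark straight after cycling. Adding EDTA to about 3 mM or three volumes of formamide also stops addition.
5. If Monday's products were blunt, end future PCRs with 30 to 60 minutes at 60°C. Reduce the template if the strongest reactions still split. If either marker remains split, reorder its unlabeled primer with a 5′ PIG-tail, which promotes nearly complete A addition. If they were already tailed, skip this, since longer extension and primer tails can encourage the second addition.

If you need clean repeat traces for this plate, reamplify just those two markers from DNA and run them fresh. If you switch from blunt to adenylated products, alleles will size about 1 bp above Monday's values, and a tailed primer adds its own extra length, so include two or three reference cultivars and adjust the bins before merging the data.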